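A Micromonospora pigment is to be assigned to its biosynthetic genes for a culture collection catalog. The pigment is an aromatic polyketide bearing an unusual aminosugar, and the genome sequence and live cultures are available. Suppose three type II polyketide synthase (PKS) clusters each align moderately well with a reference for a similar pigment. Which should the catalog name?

Begin with what generates each observation. An alignment score measures resemblance between genes, which need not follow resemblance between products. The griseusin producer in Streptomyces sp. CA-256286 trails another cluster on every reference gene, and only that other cluster lists a structural relative's pathway among its top hits. That behavior is known in Streptomyces, so for Micromonospora take it as grounds to keep all three candidates.

Next, an aminosugar requires enzymes to build it. Try locating them by genome-wide tblastn with characterized enzymes for that sugar. If their best hits accompany just one complete minimal PKS (ketosynthase, chain length factor and acyl carrier protein), hypothesize that this locus makes the entire pigment.

Finally, production requires expression. Since findings vary between laboratories, test the hypothesis by RT-qPCR of all three ketosynthases in matched pigmented and unpigmented cultures. A transcript that alone climbs with pigment marks the likely source.

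Enter that cluster provisionally, then disrupt its ketosynthase and look for pigment loss and rescue by complementation.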